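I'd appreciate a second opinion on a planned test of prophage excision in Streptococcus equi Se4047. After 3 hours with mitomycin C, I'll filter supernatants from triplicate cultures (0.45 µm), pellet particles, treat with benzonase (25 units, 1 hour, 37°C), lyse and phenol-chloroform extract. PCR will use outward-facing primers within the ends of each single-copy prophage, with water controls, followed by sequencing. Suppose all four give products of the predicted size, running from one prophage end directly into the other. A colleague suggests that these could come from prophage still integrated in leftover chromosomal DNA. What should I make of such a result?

Follow one prophage through the experiment. While it is integrated, its two primer sites face away from each other into the flanking chromosome. Mitomycin C damages the host DNA, the SOS response lifts repression, and recombination between the attachment sites releases a circle. Only then do the primers face each other across joined ends. Over three hours that DNA can replicate, be packaged and leave the cell. Inside a capsid it passes the filter, pellets and is sheltered from benzonase until extraction.

The colleague's concern requires chromosomal DNA both to survive and to give the right product. Trace survival is plausible, since digestion is seldom perfect. However, polymerase on an integrated single copy runs outwards into host sequence, giving no exponential amplification. Going around the chromosome would mean copying roughly two megabases. Tandem copies could provide an end-to-end junction, but these prophages are single-copy. Fragmentation during handling does not join their ends either.

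A second possibility is that incomplete PCR strands anneal through the short attachment repeat and manufacture a junction. That requires a rare template switch on scarce, nuclease-treated DNA, and it would have to succeed for all four prophages. It is a poor explanation for clean products of the predicted size and sequence.

Finally, an excised circle could spill from a lysed cell without being packaged. It would pellet poorly and face an hour of benzonase, so packaged DNA is the likelier source, although endpoint PCR could detect a few survivors. Even those molecules would have undergone excision.

The result should therefore be read as good evidence that all four prophages excise and form joined ends, as circles or their concatemeric products. Leftover integrated prophage does not explain it. Recovery from the nuclease-treated pellet also supports packaging, while infectivity and dependence on mitomycin C are separate questions that this test does not address.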